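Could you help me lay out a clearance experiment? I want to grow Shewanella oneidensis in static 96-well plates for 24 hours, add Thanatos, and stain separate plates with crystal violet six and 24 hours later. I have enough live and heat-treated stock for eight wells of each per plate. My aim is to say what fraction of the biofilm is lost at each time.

Put eight more wells on each plate and give them plain medium. Expect a full day of live Thanatos to reduce mature biofilm strongly, but a heated baseline could overstate the loss. Heated stock appears to add biomass during the first day of growth. Reports from different labs are mixed, so check what yours does to established films.

Seed 200 µL per well at an OD600 of 0.15. At 24 hours, add 10 µL of live stock containing about 10^6 PFU (P), identically diluted heated stock (H), or medium (U). The heated portion should have had 60 minutes at 75°C and yield no plaques. Include blanks, and run the experiment independently three times.

Using blank-corrected means from the same plate, report P/U and H/U for each staining time. The fraction lost to your preparation is 1 − P/U. Never borrow the six-hour controls for the later plate.

Wherever H/U holds close to one, either control is usable. Wherever it doesn't, give the loss against both, with the medium-based value as your answer.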